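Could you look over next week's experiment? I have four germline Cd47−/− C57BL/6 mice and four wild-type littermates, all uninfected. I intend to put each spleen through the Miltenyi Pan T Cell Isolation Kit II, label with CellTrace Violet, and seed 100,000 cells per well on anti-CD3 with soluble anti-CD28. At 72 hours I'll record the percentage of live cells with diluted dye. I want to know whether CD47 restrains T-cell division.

The change that matters most is to count and measure T cells specifically. Your kit removes NK cells through CD49b, CD11b and B220, so immature ones lacking those markers stay in, and knockout preparations contain more. NK1.1+ cells also divide within two days of this stimulation, particularly in knockout cultures. Your live-cell percentage would score them as T cells.

Before adding the violet dye, take an aliquot from all eight preparations, block Fc receptors, and stain for viability, CD3, CD4, CD8, NK1.1 and CD122. Use unfractionated spleen to place the NK gate. Then seed 100,000 divided by each sample's CD3+ fraction of live singlets. A fraction of 0.90 would call for about 111,000 live cells.

Repeat the stain at 72 hours and read division in NK1.1-negative CD4+ and CD8+ cells, because CD3 dims with activation.

Gating cannot undo any influence the contaminants have on their neighbors. Should they be plentiful or differ between genotypes, culture sorted CD4+ and CD8+ cells beside the kit product at matched T-cell numbers, and attribute to T cells only the difference that remains after sorting.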